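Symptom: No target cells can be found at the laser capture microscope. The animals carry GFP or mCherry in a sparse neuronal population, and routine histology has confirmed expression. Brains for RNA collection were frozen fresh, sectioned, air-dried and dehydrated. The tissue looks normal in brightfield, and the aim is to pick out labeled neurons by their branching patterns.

Likely cause: Soluble reporters apparently leak through freeze-damaged membranes, disappearing within seconds to minutes. Fixed histology conceals this loss. Farnesylated GFP fails too, and nuclear labels show no processes.

Remedy when shape matters: Use a fluorophore joined directly to a multipass transmembrane protein, such as eNpHR3.0-YFP or ChR2-YFP, with no intervening 2A or IRES. Label about a tenth of the cells. Air-dry 10–12 µm sections for five minutes. Just before capture, give them 30 seconds each in 75%, 95% and 100% ethanol and one minute in xylene. Identify dendrites at about 40× and collect before they bleach.

Remedy when somata suffice: Test your existing tdTomato or EGFP before replacing it. Embed the tissue fresh, without prior snap-freezing. Barely warm sections onto precooled slides, keep them frozen, then move rapidly through 70%, 95% and 100% ethanol and xylene. Look for distinct cell bodies.

Verification: Tissue evidence for the fusions is qualitative and limited to mouse dentate gyrus, so rehearse the entire unfixed procedure on your own equipment.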